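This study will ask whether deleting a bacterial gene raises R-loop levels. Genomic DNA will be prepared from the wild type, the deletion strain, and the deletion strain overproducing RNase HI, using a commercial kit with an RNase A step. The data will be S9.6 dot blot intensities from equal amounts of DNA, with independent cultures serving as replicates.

Strain comparisons will rest on paired digests of each preparation. Undigested DNA may retain double-stranded RNA that S9.6 recognizes, and this RNA can rise with the deletion and fall with extra RNase HI. The three strains could therefore show the predicted pattern without differing in recovered hybrids.

After identical extractions with limited RNase A, each sample will supply two 300 ng portions in RNase III buffer. Portion A will receive 2 units of RNase III to destroy duplex RNA. Portion B will receive the same plus RNase H. Following three hours at 37°C, phenol/chloroform extraction and ethanol precipitation, half of each will be probed on a shared membrane.

The value analyzed will be A minus B, calculated within each sample. No wild-type background will be substituted for B, since contamination can depend on genotype. An appreciable B spot will trigger a longer or stronger digest and will never be scored as hybrid.

Rescue will count as evidence only when it appears in this difference, which is a semiquantitative measure of hybrids surviving purification. Samples lacking the digests will be described only as "S9.6-reactive material."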